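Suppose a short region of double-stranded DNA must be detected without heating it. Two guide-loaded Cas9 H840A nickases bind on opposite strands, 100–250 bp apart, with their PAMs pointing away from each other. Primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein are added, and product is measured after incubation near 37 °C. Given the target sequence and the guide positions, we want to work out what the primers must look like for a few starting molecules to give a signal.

The signal originates at the two R-loops, where Cas9 nicks the non-target strand and exposes it as a flap. A primer anneals there, its tail provides a nicking site, and repeated nicking and extension release single strands. That process is linear. Growth becomes exponential only when the other primer copies the released strands, so we need to know what they contain.

1. Number each protospacer from its PAM-distal end. Position 1 is then its inner edge, and the target reads left protospacer, interior, right protospacer.
2. Write each primer, from 5′ to 3′, as T + F + O. T is the tail with the nicking site, F complements flap positions 16 to 1, and O is an overhang complementing the same strand onward into the interior.
3. Extend the left primer. Klenow meets the right-hand Cas9 and apparently cannot dislodge it. The new strand ends where the interior ends.
4. Anneal the right primer to this strand. Neither T nor F has a partner, and only O pairs. By symmetry, the same holds in the other direction.
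5. It follows that the melting temperature governing this step is Tm(O). The customary Tm(F + O) counts about 16 pairs that cannot form and may be tens of degrees too high.
6. Allow for gene 32 protein, which favors single strands and so destabilizes this short duplex. The working requirement for both primers is **nearest-neighbor Tm(O) > 50 °C**.
7. Add bases to O until the inequality holds. Expect 15–25, depending on GC content, or roughly 30–40 target-binding bases in all. F can generally be left as it falls, since a Tm of about 40–56 °C serves.

The blockage in step 3 is inferred from the need for an overhang, and the number in step 6 is empirical. For other enzymes or temperatures, find the requirement with a series of overhang lengths. If Cas9 is removed before amplification, this derivation no longer applies.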